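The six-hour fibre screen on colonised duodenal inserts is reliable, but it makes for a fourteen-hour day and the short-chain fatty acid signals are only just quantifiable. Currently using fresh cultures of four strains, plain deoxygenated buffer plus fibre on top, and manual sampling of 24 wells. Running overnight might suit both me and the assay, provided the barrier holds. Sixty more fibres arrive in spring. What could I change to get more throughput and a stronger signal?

I would take the fermentation off the inserts. Ferment the fibres overnight with your four strains in anaerobic deep-well plates, then put only the interesting ones onto cells. This gives the acids longer to accumulate without risking the barrier, which overnight bacterial growth and acidification could well damage.

Start with 1 mL per well in 96-well blocks, with fibre at 5 to 10 mg/mL and a starting OD of about 0.05, for 16 to 24 hours at 37 °C. Plain buffer is probably limiting your signal because the bacteria lack nitrogen and vitamins. Use a carbohydrate-free basal medium with about 2 g/L each of peptone and yeast extract, salts, cysteine, any haemin or vitamin K your strains need, and 50 to 100 mM MES or phosphate near pH 6.5. Avoid MRS, which contains acetate and glucose.

Sixty fibres in triplicate fit on three plates, with no-fibre and inulin controls on each and an uninoculated blank for every fibre. Spin the plates, collect with a multichannel pipette and freeze the supernatants sealed. Single-use frozen inocula will shorten the morning, once checked against fresh cultures. Measure lactate and succinate too, since your strains may be making those instead.

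Before spring, run six to eight familiar fibres in both formats, sampling the plates at 6, 16 and 24 hours. Choose the time that separates them best, since fast fermenters can plateau and look alike. Confirm the best ten or so in your existing six-hour assay, or apply filtered supernatants at 10 to 25%, matched for pH and osmolality, if you only need the response to metabolites.

If every fibre must meet live epithelium, first halve the apical volume and try a more sensitive assay, such as 3-NPH derivatisation with LC-MS. Then pilot 16 hours with a tenfold lower inoculum, dilute nutrients and stronger buffering, accepting it only if endpoint pH, viability and permeability match your six-hour runs.

In that pilot, also try 0, 2 and 4 mM conjugated bile salts, mixed 4:1 with phosphatidylcholine. In static hypoxic cultures, fasted-state bile and commensals can each damage the epithelium alone yet leave it intact together, so choose the dose on colonised inserts even if bile-only wells fail. This may not hold for your donor and strains, and bile can suppress some bacteria, so check strain abundance and acid yields as well as the barrier.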